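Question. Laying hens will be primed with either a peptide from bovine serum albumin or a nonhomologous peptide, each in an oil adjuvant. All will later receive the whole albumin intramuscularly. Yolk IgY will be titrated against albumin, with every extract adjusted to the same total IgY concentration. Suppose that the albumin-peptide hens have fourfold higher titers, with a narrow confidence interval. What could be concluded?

Model answer. Uneven antibody recovery from yolk is the familiar concern, but equalizing total IgY removes it. The remaining difficulty is that each group receives a potentially active substance, so neither shows what would happen without one. The distance between two movable points cannot reveal which has moved.

Let T and C be the mean log10 titers after test and control priming, and A the mean that adjuvant alone would give. Then T − C = (T − A) + (A − C). The fourfold gap, about 0.6 logs, could be enhancement, suppression by the control, or a mixture. Any suppression would inflate the apparent value of the albumin peptide.

This possibility has some basis. In mice, an unrelated peptide can lower the antibody response to a subsequent protein about threefold, even though it lacks homology and seems nonimmunogenic after priming. It may divert immune resources, but that is unproven. The evidence is sparse, so in hens it justifies a check, and gives no licence to divide the result by three.

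For now, conclude only that the groups differ. Repeat with both peptides and a concurrent adjuvant-only group, adding a second unrelated peptide if feasible, and give every hen the same albumin injections. Estimate the contrasts by ANOVA with Tukey intervals. If T is near A and C is lower, report control suppression. If the intervals are wide, leave the question open. Report enhancement only if T exceeds both A and C.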